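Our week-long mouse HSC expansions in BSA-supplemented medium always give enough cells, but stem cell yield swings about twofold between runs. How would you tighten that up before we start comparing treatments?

BSA is my first suspect, especially if the swings follow lot changes.

1. Replace it with 0.1% PVA (87% hydrolyzed) in F-12 with ITS-X, HEPES, glutamine, 10 ng/mL SCF and 100 ng/mL TPO, on fibronectin. If you need BSA, screen three lots and reserve the best.
2. Sort a fixed number of CD150+ CD48- LSKs from mice matched for age and sex.
3. Use single-use cytokine aliquots, fix the feeding schedule, and fill the outer wells with PBS.
4. Count EPCR+ CD150+ LSKs with beads, using consistent gates.

First split one sort across your BSA lots and PVA in triplicate, and repeat twice. Differences between lots implicate BSA, while shifts in every condition implicate donors, sorting or staining. Some variation will remain, so compare treatments with vehicle within each run.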